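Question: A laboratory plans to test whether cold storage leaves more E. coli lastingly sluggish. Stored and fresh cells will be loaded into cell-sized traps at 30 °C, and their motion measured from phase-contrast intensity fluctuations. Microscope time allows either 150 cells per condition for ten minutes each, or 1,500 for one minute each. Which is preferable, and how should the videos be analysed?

Model answer: The claim concerns persistence, while the designs trade duration for numbers. When individuals change state, sampling more of them briefly sharpens the estimate of how many are in a state, without establishing who remains there. Tightly trapped swimmers pass in and out of slow spells, so short clips would count some as sluggish. If storage merely lengthened those spells, it could appear to create permanently impaired cells.

Choose the longer recordings, and use them to distinguish slow periods from slow cells. Divide the intensity standard deviation in sliding five-second windows by the empty-trap value. If the pooled distribution is bimodal, set a threshold and find each cell's share of windows below it. Compare conditions on the fraction of cells whose share is near one, reporting the mean share separately. Finally, repeat on truncated videos. A fraction still falling at ten minutes is only an upper bound.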